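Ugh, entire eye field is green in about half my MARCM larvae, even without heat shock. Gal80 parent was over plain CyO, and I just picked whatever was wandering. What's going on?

The green half almost certainly inherited CyO instead of the Gal80 chromosome. Without Gal80, Gal4 drives GFP across the eye field regardless of heat shock, and you can't score Curly in larvae.

1. For this batch, discard the uniformly green larvae. Their siblings should carry Gal80, so the shocked ones are still usable. Collect twice as many as you need, and keep discs with discrete clones on a dark background. If you use GMR-Gal4, judge by the eye field, since Bolwig's nerve, a single cord through the optic stalk, can stay green even with Gal80.

2. To confirm, let some green and dark unshocked larvae grow up separately. The green ones should be Curly and the dark ones straight-winged, provided the other parent doesn't also contribute CyO.

3. For future crosses, rebalance over a Tubby-marked or fluorescent CyO, such as CyO, Dfd-YFP, and pick against the marker. Homozygous Gal80 parents also work if they're healthy.

If green larvae do give straight-winged adults, Gal80 may be missing from some of the nonbalancer chromosomes. Cross single males to your Gal4, UAS-GFP line and rebuild the stock from one whose nonbalancer offspring have dark eye fields.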